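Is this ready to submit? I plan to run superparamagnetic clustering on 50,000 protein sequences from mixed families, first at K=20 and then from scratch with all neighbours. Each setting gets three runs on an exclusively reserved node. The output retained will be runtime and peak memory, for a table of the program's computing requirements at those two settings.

Competing jobs could distort timings, but your reserved node rules that out.

Opening up the neighbour limit for a whole dataset does revisit cases that were already settled. Their assignments can worsen, probably as extra links muddy family divisions, and they can contribute more of the added errors than the mostly correct newcomers. Anyone wanting the families would do better to increase K stepwise and freeze earlier clusters.

That deterioration may well happen in your runs, but you are keeping only seconds and gigabytes. Those are the true costs of each setting whether or not the proteins end up in the right families. Staging would time a different procedure. Submit the fixed-K runs as written, and report both measurements with their spread.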